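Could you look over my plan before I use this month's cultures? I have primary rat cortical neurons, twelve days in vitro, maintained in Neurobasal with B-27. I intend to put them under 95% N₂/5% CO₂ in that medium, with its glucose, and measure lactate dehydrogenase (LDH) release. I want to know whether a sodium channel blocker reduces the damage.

Go ahead in your usual medium. Serum-free exposure is a concern with proliferating neuroblastoma cells, where withdrawing serum can prevent most hypoxic injury, apparently by reducing the ATP spent on protein synthesis. That effect is known from one line, and results in other cells are mixed. Your primary neurons do not divide and already live without serum, so you are withdrawing nothing. They can be injured in this medium.

Begin by checking the response of your own cultures with a time course, and choose an exposure that causes clear but incomplete damage. Deoxygenate the medium beforehand, and apply it with blocker or vehicle just before the plates enter the chamber. Give normoxic controls a matching change of aerated medium, since handling alone can hurt neurons.

For each condition, include cell-free blanks and wells lysed with Triton to give the maximum. Percent LDH release is 100 × (sample − blank)/(maximum − blank). Then compare blocker with vehicle across independent neuron preparations. You have no reason to add serum.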